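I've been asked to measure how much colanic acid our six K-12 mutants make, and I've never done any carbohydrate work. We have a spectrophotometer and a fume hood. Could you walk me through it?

I'd measure fucose, a colanic acid sugar that K-12 otherwise makes little of, using the cysteine and sulfuric acid assay. Allow about four days, and practise on standards first. You need L-fucose, cysteine hydrochloride, concentrated sulfuric acid, ethanol, dialysis tubing, heatproof glass tubes and quartz or glass cuvettes.

Grow three cultures of each mutant, the parent and ideally a wcaJ deletion as a negative control. Use 10 mL of minimal medium with glucose or glycerol for 24 to 48 hours at 30°C, since production is usually lower at 37°C. Record OD600.

Boil the whole cultures for 15 minutes to release cell-associated polymer. Don't spin first, as a barely mucoid strain can hold plenty on its cells, which may also resist pelleting. Cool, and spin at 15,000 × g for 20 minutes. Mix 5 mL of supernatant with three volumes of ethanol and leave overnight at 4°C. Spin again, dissolve the pellet in 2 mL of water, dialyse overnight against water, and record the final volume.

In the hood, wearing goggles, a lab coat and acid-resistant gloves, slowly add six volumes of acid to one of water on ice. It gets very hot, so have someone supervise your first run. Add 4.5 mL of the cooled mixture to 1 mL of sample, heat loosely capped in boiling water for 20 minutes, and cool. Read at 396 and 427 nm. Add 0.1 mL of 3% cysteine hydrochloride, made that day because old solution loses activity. Mix, leave an hour in the dark, and read again. Collect everything as acid waste.

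Subtract each initial reading from its final one, then subtract the 427 nm change from the 396 nm change to correct for other sugars. Compare with 0 to 100 µg/mL fucose standards treated identically, diluting samples that exceed the range. Correct for volumes and report µg fucose per mL of culture per OD unit.

These totals may not match how slimy the colonies look, which can mainly reflect shed polymer. To measure that share, spin an unboiled aliquot at 15,000 × g for 30 minutes and process only the clear top layer. Don't filter it, as filters can trap the polymer.

If a strain grows mucoid only on agar, scrape it into saline and process that instead. If background stays troublesome, the meta-hydroxydiphenyl uronic acid assay is a good independent check.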